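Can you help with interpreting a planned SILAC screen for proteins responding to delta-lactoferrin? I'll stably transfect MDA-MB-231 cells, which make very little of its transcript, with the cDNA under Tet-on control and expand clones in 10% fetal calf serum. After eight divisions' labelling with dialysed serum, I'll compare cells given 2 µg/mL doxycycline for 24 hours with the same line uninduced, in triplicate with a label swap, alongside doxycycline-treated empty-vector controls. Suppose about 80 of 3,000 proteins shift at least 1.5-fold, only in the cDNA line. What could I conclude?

If this screen misled you despite clean controls, I'd look first at clone expansion. Ordinary fetal calf serum can contain tetracyclines, and Tet-on promoters can leak. Because delta-lactoferrin can restrain growth, early expression could select tolerant or silenced clones, which neither the label swap nor the empty vector would reveal.

How much would that matter here? Eight divisions in dialysed serum should largely remove tetracyclines and dilute previously induced protein about 256-fold. Both arms also share the same selection history. Residual leak or tolerance would mainly shrink responses, and a silenced or already fully induced line would give almost no specific hits. Your 80 shifts argue against either extreme, although you could miss weaker responders.

The other blind spot is a clone-specific response to doxycycline, which can affect mitochondrial translation. Your empty-vector cells cover the shared drug effect, and an idiosyncratic response moving dozens of proteins 1.5-fold within 24 hours is unlikely. Agreement in a second cDNA clone would settle that.

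You could reasonably conclude that inducing delta-lactoferrin changes the abundance of about 80 proteins, roughly 3% of those measured, in these cells, provided the isotope ratios invert with the label swap. Confirm induction against uninduced and parental cells, and validate the leading hits. You couldn't yet call them direct transcriptional targets, since 24 hours allows secondary effects on the cell cycle and protein turnover, or assume that they respond equally at natural expression levels.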